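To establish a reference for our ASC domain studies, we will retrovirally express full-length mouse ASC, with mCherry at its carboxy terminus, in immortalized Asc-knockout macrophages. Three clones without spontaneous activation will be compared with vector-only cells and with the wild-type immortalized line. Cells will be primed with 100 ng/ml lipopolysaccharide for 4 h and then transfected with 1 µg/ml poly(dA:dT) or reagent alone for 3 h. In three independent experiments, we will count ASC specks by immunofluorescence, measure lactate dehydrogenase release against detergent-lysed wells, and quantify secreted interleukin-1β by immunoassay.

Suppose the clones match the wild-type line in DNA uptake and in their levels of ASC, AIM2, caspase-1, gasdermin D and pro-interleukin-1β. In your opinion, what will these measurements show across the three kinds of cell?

Each readout follows a different step downstream of AIM2. Specks report ASC assembly, lactate dehydrogenase reports membrane rupture, and the immunoassay reports released interleukin-1β. Without functional ASC, AIM2 cannot efficiently engage caspase-1, so all three should stay near background over three hours.

The main concern is that mCherry, attached next to the caspase recruitment domain, could hinder assembly or caspase-1 binding. An inert fusion would resemble vector-only cells, while a recruitment defect would give specks with little lysis or cytokine. However, mCherry is monomeric, the pyrin domain that builds the filament is at the opposite end, and carboxy-terminal fluorescent ASC fusions generally signal well. A speck offers so many recruitment sites that hindrance would have to be severe to change the pattern. Matched expression and the absence of spontaneous activation also make artificial clustering unlikely.

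Transfection toxicity could release both lactate dehydrogenase and precursor interleukin-1β, which the immunoassay may detect. It should be minor at this dose and time, and would appear in the DNA-transfected vector-only cells.

After poly(dA:dT), the three clones and the wild-type line should therefore show a substantial fraction of cells with a single speck, clearly increased lactate dehydrogenase release and strong interleukin-1β secretion, at broadly comparable levels with some clonal variation. Vector-only cells should show no specks and near-background lysis and cytokine. With reagent alone, all three kinds of cell should remain near baseline, making the tagged clones a suitable reference.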